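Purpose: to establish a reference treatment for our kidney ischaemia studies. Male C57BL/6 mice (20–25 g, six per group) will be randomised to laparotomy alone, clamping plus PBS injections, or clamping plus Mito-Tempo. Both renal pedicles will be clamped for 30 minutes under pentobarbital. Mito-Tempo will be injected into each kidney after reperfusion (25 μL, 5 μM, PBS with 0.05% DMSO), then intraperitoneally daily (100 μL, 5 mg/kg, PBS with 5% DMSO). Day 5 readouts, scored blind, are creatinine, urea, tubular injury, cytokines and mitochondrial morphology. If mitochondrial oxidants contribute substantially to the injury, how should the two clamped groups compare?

Pentobarbital, clamping, needle puncture and the injected volume can all affect the kidney, but both clamped groups share them, provided the PBS injections follow the same routes and schedule. Local damage from a 25 μL injection should be small beside 30 minutes of bilateral ischaemia, and needle tracks can be avoided during scoring.

DMSO is the ingredient that is not shared, and it can scavenge radicals and dampen inflammation. The intrarenal amount, about 14 μg per kidney, is negligible. Each intraperitoneal injection supplies 5 μL, or roughly 0.25 g/kg. Substantial protection by DMSO generally involves doses of a gram or more per kilogram around the time of injury, so this lower dose after reperfusion is unlikely to mimic a strong drug effect. Matching the DMSO in the control injections is nevertheless an easy improvement.

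Mito-Tempo itself arrives after the first oxidant burst of reperfusion, which could limit its benefit. Abolishing that benefit would require almost all oxidant damage to occur in those first minutes, whereas injured tubular mitochondria keep producing oxidants for hours to days, during the daily dosing.

If mitochondrial oxidants contribute substantially, the Mito-Tempo group should therefore have lower creatinine and urea, less tubular necrosis and fewer casts, lower inflammatory cytokines, and less swollen, fragmented mitochondria than the clamped PBS group. Protection will probably be partial, leaving values above those after laparotomy alone. Because creatinine is often recovering by day 5, histology may show the clearer separation.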